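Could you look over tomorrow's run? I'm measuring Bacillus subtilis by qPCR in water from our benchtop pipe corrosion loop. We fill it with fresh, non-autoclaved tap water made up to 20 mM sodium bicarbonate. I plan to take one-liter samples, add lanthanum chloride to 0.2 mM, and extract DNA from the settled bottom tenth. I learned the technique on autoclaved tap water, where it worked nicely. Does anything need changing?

A quick verdict that your water needs supplementing because it isn't autoclaved would be mistaken. Lanthanum can fail in plain fresh tap water, probably from low alkalinity, but your loop already contains the 20 mM bicarbonate used to remedy that. Go ahead without adding more or adjusting the pH. Add your lanthanum, mix for 20 minutes, settle for 60, remove the upper 90%, and homogenize what is left. Include the usual B. subtilis spike in loop water and assay both phases, looking for over 60% of the target in the floc.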